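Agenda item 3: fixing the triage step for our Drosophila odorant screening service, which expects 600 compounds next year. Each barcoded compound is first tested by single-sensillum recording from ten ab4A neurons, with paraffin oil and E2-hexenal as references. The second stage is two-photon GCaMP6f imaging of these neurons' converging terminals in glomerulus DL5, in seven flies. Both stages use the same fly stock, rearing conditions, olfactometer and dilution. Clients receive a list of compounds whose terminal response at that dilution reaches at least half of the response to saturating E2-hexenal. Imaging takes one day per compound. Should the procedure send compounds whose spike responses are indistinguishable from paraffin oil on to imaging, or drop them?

A dropped compound never gets a second look, so I need to find some way that an odorant could leave ten ab4A neurons looking like the oil control and still drive their terminals to half the saturating response.

I'll start with the oil, which can carry volatile impurities, hold back some odorants and accompany a mechanical puff artefact. All of that applies equally at both stages, given the same dilution and olfactometer. A small solvent response could hide a weak ligand, but hardly one approaching half of saturating E2-hexenal. The hexenal itself could adapt the neurons or linger in the lines, but trouble severe enough to conceal a strong ligand should be evident in the reference responses.

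GCaMP6f buffers calcium as well as reporting it, but the same stock carries it through both stages. Its response is nonlinear, so I wouldn't equate half-maximal firing with half-maximal fluorescence. That would matter if I were discarding moderate responders, whereas this gate discards only apparent blanks. What about convergence? Pooling axons makes a faint signal easier to detect, and can amplify responses in projection neurons. But I'm imaging the sensory terminals themselves, and the hexenal reference is pooled over the same axons, so a tiny fraction stays tiny.

The test compound can also activate other receptors. Exciting the neighbouring ab4B neuron would tend to suppress ab4A, and lateral input to sensory terminals in the antennal lobe is mainly inhibitory. Those effects could make a spiking compound fail at imaging, but I see no credible route to a large calcium rise without extra spikes. With ten neurons sampled, missing a strong response by chance is also unlikely, and each negative I image costs a day.

I would drop compounds whose spike responses are indistinguishable from paraffin oil. I'm very sure that imaging them would add essentially nothing to the clients' lists at this threshold.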